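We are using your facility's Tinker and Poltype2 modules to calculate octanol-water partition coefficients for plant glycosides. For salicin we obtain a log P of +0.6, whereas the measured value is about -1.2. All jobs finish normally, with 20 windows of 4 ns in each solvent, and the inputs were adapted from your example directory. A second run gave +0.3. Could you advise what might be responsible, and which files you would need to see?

The likeliest cause is the salicin parameters, followed by incomplete sampling. Your discrepancy corresponds to 2.0 to 2.5 kcal/mol, while the runs differ by only 0.4, which suggests a systematic error. First, however, please confirm that you calculate log P as the solvation free energy in water minus that in octanol, divided by 1.364 kcal/mol at 298 K. Decoupling free energies have the opposite sign, and a reversal would explain much of the gap.

Poltype2 may have fitted the multipoles to a folded geometry with internal hydrogen bonds, which can understate the attraction to water. Inspect the optimized structure, including its stereochemistry and ring chair, and the torsion fits. If it is folded, refit using several conformers with exposed hydroxyls, then refit the glycosidic and hydroxymethyl torsions.

Also check whether Poltype2 scaled the hydroxyl oxygen quadrupoles to 0.7, a small-alcohol correction that makes glucose's hydrogen bonds to water too weak. If so, try dividing every quadrupole component on the four sugar hydroxyl oxygens by 0.7. The benefit for salicin's log P is uncertain, since octanol also forms hydrogen bonds, so rerun both solvents and test the change on the glucose control below.

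Sampling could also contribute, because octanol relaxes slowly and runs from the same structure can share a bias. Compare the first and second halves of each window, and repeat from a different conformer. If either total shifts by more than about 0.5 kcal/mol, use three starts and 10 to 15 ns per octanol window, adding windows where overlap is poor.

Another possibility is a setting left over from the example. Check that the ligand selection covers all 38 salicin atoms, and that both solvents use the same cutoffs, long-range correction and intramolecular treatment. Experimental octanol contains roughly 20 to 27 mol% water, which is worth matching, although adding it would probably raise your log P.

Please send the input structure, poltype.ini, the Poltype2 log and torsion plots, the final xyz and key files for both solvents, the lambda schedule, the BAR outputs and your log P script. Meanwhile, run benzyl alcohol (measured log P about 1.1) and glucose (about -3) as controls. If only glucose fails, concentrate on the sugar parameters and sampling. If both fail, suspect the shared setup or octanol model.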